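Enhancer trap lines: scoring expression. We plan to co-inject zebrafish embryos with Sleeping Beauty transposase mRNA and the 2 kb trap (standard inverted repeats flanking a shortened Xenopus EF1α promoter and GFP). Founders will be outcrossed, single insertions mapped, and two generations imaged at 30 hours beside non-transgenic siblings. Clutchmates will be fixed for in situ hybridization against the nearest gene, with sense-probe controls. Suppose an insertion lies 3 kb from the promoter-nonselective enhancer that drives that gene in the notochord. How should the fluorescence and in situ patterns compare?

A misleading outcome here would be a correctly mapped line with a clear notochord in situ signal but no notochord fluorescence. Non-transgenic siblings and sense probes would look fine, because neither tests whether the enhancer can reach the reporter.

The inverted repeats lie between the two, so they could in principle obstruct that communication or attract silencing. To erase the pattern, however, they would have to act as strong insulators. Standard Sleeping Beauty repeats are transposase-binding sequences of roughly 230 base pairs, and cargo between them routinely responds to its genomic surroundings. Silencing is chiefly a concern for multicopy arrays, whereas these are single insertions beside an enhancer active in the tissue of interest. With only 3 kb to cover and no promoter preference to satisfy, any effect is much more likely to alter brightness than to abolish expression.

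The other step those controls cannot see is the difference between protein and message. GFP takes roughly an hour or more to become visible and persists for many hours, while hybridization reports the RNA present at fixation. A real mismatch would require the gene to have just switched on, or already switched off, at 30 hours, and nothing given suggests either. Because the notochord matures from head to tail, the plausible effect is modest, with GFP lingering anteriorly where the transcript may be fading.

The two patterns should therefore agree in the notochord. Carriers should show notochord GFP at 30 hours in both generations, amounting to about half of each heterozygous outcross, and the antisense probe should stain the same structure in clutchmates, with no specific signal in the controls. The gene may have additional domains driven by other enhancers, and the shortened promoter may add faint background, but neither would undermine the notochord match.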